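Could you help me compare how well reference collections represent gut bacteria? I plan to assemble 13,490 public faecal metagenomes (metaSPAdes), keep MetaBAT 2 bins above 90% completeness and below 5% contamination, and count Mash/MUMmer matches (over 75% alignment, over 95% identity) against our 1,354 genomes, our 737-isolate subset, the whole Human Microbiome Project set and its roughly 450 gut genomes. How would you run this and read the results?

Sequencing depth is the first thing to run out. A 3 Mb genome needs roughly tenfold coverage, or 30 Mb of reads, to assemble well. In a 3 to 5 Gb metagenome, that means about 0.6 to 1% abundance, and strain mixtures remove further candidates. A rough yield is two to five qualifying bins per sample, or 30,000 to 70,000 overall. That is ample for comparison, and every collection faces the same bins, although they represent abundant, readily assembled organisms.

Match counts also saturate. One reference for a common species may capture a thousand bins, whereas a second strain adds almost nothing and a rare species adds a handful. This suits a measure of how often gut genomes are represented, but a few common species could decide a close ranking. Clustering bins at 95% identity and also counting matched clusters will reveal that.

The alignment threshold is less troubling. Members of a species typically share roughly 80 to 90% of their sequence, so even 5% contamination usually leaves over 75% aligned, provided the bin is the denominator.

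The plan is sound. Assemble samples separately, budgeting roughly one to four million core-hours, map reads back for MetaBAT 2, and filter with CheckM. Use Mash to reduce roughly a hundred million possible pairs to a few candidates per bin within each collection, with a permissive distance of about 0.1. Confirm these with MUMmer dnadiff, counting each bin once per collection, and report the fractions of bins and species clusters matched.

The 1,354 genomes must match at least as many bins as their 737-isolate subset, so the informative result is the gain from the other 617. The whole Human Microbiome Project set will probably add little over its gut genomes, since other body sites contribute few abundant faecal species. Higher matched fractions indicate better representation of the recoverable gut community, and frequent unmatched clusters identify culturing priorities.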